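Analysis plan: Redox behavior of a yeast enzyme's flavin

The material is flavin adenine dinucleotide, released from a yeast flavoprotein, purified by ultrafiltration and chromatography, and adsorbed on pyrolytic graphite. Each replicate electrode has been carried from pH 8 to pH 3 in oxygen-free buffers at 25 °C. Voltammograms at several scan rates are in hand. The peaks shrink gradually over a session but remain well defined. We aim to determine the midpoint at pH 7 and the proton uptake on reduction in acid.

We will analyze each electrode's run as an ordinary continuous titration. Had the film been the intact enzyme, we would first have needed fresh films and return scans to establish its usable range. An adsorbed protein can be irreversibly inactivated by acidity that it survives in solution, probably through a change in its fold. Our material is the purified cofactor, so there is no protein structure for the graphite to disrupt. Gradual shrinkage is consistent with ordinary desorption, and well-defined peaks remain usable.

1. We will subtract the charging background from each sweep, using a smooth baseline fitted on either side of the peak. The same procedure will apply in every buffer.

2. We will use scan rates slow enough that the mean of the oxidation and reduction peak potentials no longer depends on rate. That mean will be the midpoint, converted to the standard hydrogen scale with the reference electrode's calibrated offset.

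3. We will plot midpoint against measured pH for each electrode, including the most acidic buffers. A scan will be excluded only for a recording fault or a peak that cannot be located above the noise.

4. We will fit a line to the acidic limb. Its slope is −59.2(m/n) mV per pH unit, where m protons accompany n electrons. For the two-electron flavin couple, a slope near −59 will indicate two protons. Flattening toward −30 at higher pH would be consistent with formation of the reduced flavin anion.

5. We will read the pH 7 midpoint from each electrode's curve. Both this value and the acidic slope will be reported as means with 95% confidence intervals, treating electrodes as the independent replicates.

The results will be described as properties of the free cofactor on graphite, since binding within the enzyme can shift a flavin's potential considerably.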